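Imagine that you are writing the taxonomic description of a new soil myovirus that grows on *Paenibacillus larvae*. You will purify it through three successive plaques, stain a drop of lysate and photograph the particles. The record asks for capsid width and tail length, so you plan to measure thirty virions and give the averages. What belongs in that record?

Before you average, ask whether those particles all belong to one phage. On a host identified as this very species, a soil myovirus stock has carried two unrelated phages through to the finished lysate despite three purifications. Averaging two types could describe a virion that doesn't exist, and similar heads won't reassure you, because tails may still differ.

So sequence the lysate you photographed, assemble all its reads de novo and inspect every well-covered contig. Enter your averages if there's one phage genome without mixed bases. Otherwise, label them as the stock's, try separating the phages and remeasure each verified stock.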